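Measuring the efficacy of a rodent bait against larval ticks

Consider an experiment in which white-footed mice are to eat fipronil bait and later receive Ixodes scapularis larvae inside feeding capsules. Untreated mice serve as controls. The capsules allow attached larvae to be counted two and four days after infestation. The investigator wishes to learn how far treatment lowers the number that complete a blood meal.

Completed feeding should be measured by recovering replete larvae. The decline in attachment from day 2 to day 4 underestimates it disproportionately on treated hosts. Wherever protection is incomplete, this raises apparent efficacy by some 10 to 15 percentage points, enough to suggest perfect control despite surviving ticks.

Keep every host above an individual water moat. Collect from it twice daily until the end of day 4, or later if live larvae remain feeding. With C and T denoting mean replete recoveries per control and treated host, express efficacy as 100 × (C − T) / C.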